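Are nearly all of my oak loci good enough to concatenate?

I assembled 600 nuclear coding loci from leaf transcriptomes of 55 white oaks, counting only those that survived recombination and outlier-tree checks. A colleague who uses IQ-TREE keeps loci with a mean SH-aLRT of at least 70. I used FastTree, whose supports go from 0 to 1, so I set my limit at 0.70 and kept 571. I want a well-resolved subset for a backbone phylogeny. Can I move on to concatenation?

Best answer: These support values arise when a program compares the likelihood of each internal branch with those of the alternative arrangements around it, under its own model and approximations. They therefore reflect the software as well as the alignment. FastTree's averages come out far above IQ-TREE's, possibly because its fixed model fits less well. Its treatment of identical sequences and tiny branches may contribute too.

Converting 70 to 0.70 fixes only the units. FastTree can approve almost everything where IQ-TREE would discard roughly half, so your 571 loci are not yet demonstrably informative. Evidence on the size of the gap is narrow and comes from closely related bacteria, but rescoring a sample will show it for oaks.

The simplest solution is to run this on every locus, with one job per core:

`iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`

Expect the workflow to take around five times as long. You can narrow model selection with `-mset`. Then calculate:

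score = sum of internal supports / (100 × number of internal branches)

Branches with zero support count in the denominator. Begin with a limit between 0.70 and 0.75, plot the scores, and see what share survives.

If you have to stay with FastTree, use a double-precision build with `-nt -gtr -gamma`. Put about 50 representative loci through both programs, label each as kept or dropped by IQ-TREE, and adjust the FastTree limit until disagreements are fewest. It will probably move upward. This is sensible but untested, so check it against loci outside that sample. If the rankings conflict badly, use IQ-TREE.

Finally, infer the backbone in IQ-TREE using model selection and several independent searches, and compare it with a tree from all 600 loci. Filtering does not guarantee a better tree, and a match tells you little if hardly anything was dropped. Publish the program, model and retained share with your limit.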